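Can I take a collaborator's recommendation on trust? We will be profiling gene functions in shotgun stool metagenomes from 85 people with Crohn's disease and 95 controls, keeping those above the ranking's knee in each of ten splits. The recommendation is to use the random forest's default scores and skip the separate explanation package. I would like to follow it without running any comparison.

Follow it, but run one check, because other groups' results are mixed. In cohorts like yours, the default Gini scores preserve more unanimous gene functions than SHAP, which often preserves none, although the two classify about equally well.

Average Gini across 20 forests in each split, apply your knee cut and keep the overlap. The check needs no new training. Get SHAP values from those first-round forests and compare the overlaps, once at each metric's knee and once with per-split lists of identical size. Commit to Gini unless SHAP matches or beats it both ways.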